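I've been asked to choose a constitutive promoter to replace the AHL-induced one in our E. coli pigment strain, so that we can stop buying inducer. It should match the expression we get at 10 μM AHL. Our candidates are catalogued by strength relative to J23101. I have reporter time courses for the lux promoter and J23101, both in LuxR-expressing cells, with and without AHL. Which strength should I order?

J23101 can lose activity when LuxR and AHL are both present. If I divide by the induced reference, my target could be severalfold too high, and I'll order too strong a promoter.

I'll take background-subtracted fluorescence gain per unit time per OD during exponential growth, then divide the induced lux value by the AHL-free J23101 value. That is the strength to look up. Support for this repression is narrow, so I'll compare my two J23101 cultures to see whether it appears here. The induced one has no other role.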